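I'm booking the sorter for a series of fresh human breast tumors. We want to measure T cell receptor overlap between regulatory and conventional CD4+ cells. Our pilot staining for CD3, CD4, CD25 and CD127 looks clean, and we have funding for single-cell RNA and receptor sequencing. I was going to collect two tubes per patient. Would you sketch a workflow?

The customary sort puts CD25+CD127-low regulatory cells (Tregs) in one tube and everything else in the other, which can exaggerate overlap. In breast tumors, CD25+CD127+ cells can be activated, Treg-like cells that share many clones with Tregs. Your second tube would make those clones look conventional. Throwing the cells away would hide a possible intermediate.

1. Collect three tubes: CD25-negative regardless of CD127, CD25+CD127-low, and CD25+CD127+. For small specimens, index-sort all CD4+ T cells instead.
2. Look for FOXP3, CCR8, LAYN and CTLA4 in the double-positive cells, using that patient's other tubes as references. This expectation rests on few tumors and needs confirming.
3. For each patient and pair of tubes, compute Morisita–Horn similarity, 2Σxy/(Σx² + Σy²), from the clone frequencies x and y.
4. Record clones common to all tubes and the fraction of Tregs whose clones appear in each other tube.
5. Measure purity, since 1–3% contamination can explain a dominant clone turning up rarely elsewhere.

Merge tubes computationally only to see how much the answer changes.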